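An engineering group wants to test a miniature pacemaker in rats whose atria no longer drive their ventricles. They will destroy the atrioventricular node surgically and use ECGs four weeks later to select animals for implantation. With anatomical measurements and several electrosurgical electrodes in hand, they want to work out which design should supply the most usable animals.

Each qualifying ECG requires a survivor, so yield = fraction surviving × fraction of survivors still blocked.

An embedded, powered needle lowers the first term because coagulated muscle grips it and rips during removal. Heat reaches the node from outside, so the second term requires no penetration. Width also affects survival, since a 2 mm tip usually burns the aorta fatally.

It follows that you should coagulate through a smooth, blunt 0.8 mm tip resting between fat pad and aorta, without aortic contact. Experience elsewhere is mixed, so measure your own yield in a pilot.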